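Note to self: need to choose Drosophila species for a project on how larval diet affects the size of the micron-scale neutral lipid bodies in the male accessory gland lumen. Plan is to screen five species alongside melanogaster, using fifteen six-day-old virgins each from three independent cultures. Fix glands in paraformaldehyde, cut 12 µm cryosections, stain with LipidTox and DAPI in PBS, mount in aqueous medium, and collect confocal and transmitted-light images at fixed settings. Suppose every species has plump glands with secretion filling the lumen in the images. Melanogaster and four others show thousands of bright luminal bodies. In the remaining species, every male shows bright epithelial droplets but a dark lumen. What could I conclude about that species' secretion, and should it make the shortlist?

The odd species has plump glands, a filled lumen and bright epithelial droplets, yet no luminal signal in any male. Before reading that as biology, follow the tissue through the preparation and see whether anything could have erased the bodies.

Paraformaldehyde fixes protein but does little to anchor neutral lipid, and sectioning opens the lumen to every wash. The contents could therefore float away while droplets enclosed in cells remain. That would be a serious worry if the lumen looked empty, but the images show secretion still in place. Selective loss from that secretion is possible, though it would have to be nearly complete in every male while sparing thousands of bodies in five other species.

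Could the lipid have dissolved? PBS and aqueous mountant provide no obvious means, and there is no alcohol or detergent step. Freezing can distort or merge droplets, but should not make them all vanish.

Could the dye have failed? The epithelial droplets show that staining and detection worked in those very sections, and cutting gives the dye direct access to the lumen. Fixed settings might miss faint material, but micron-scale bodies rich in neutral lipid should show up when neighboring droplets are bright.

The flies themselves offer little reason for doubt. Virgins have not spent their secretion in mating, and three cultures make one bad vial unlikely. Species mature at different rates, but full glands argue against simple inactivity, even if their composition could change later.

The reasonable reading is that this species makes abundant secretion with few or no micron-scale neutral lipid bodies at six days on this diet. That does not make the secretion lipid-free, since polar lipids or small, dispersed particles could escape this stain, nor does it show that no diet could induce bodies. Leave it off the shortlist and choose among the four positive species alongside melanogaster, because a project on body size needs bodies to measure. I am fairly sure of the interpretation, and sure enough of the choice to spend no further experiments on it.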